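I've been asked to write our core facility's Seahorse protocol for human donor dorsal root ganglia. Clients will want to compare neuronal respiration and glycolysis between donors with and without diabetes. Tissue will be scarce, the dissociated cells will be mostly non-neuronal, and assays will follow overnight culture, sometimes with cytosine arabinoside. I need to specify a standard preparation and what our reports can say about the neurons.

Both decisions depend on which cells supply the signal, and counts won't tell me. Adult rat cultures kept overnight with cytosine arabinoside are about nine-tenths non-neuronal, yet show little respiration or acidification after most neurons are removed. Mandatory purification could therefore waste donor tissue. Human cells may behave differently, particularly without the drug, so I need a check built in.

I'll reserve sister wells from both donor groups under each culture condition, and wash them repeatedly with medium soon after seeding. They'll share the next day's plate with unwashed wells. NeuN and DAPI counts afterward will also show whether human neurons actually detach.

Our worksheet will take each washed-well rate per non-neuronal cell, multiply by the unwashed well's non-neuronal count, and divide by the unwashed rate. That gives an approximate share for each readout. It will also list rates per nucleus beside neuron percentages, since unequal proportions could mimic a diabetes effect.

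I'll specify mixed cultures wherever depletion works and that share is too small to explain the donor difference. For the rest, we'll attempt enrichment if tissue allows, or issue the results as mixed-culture rates.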